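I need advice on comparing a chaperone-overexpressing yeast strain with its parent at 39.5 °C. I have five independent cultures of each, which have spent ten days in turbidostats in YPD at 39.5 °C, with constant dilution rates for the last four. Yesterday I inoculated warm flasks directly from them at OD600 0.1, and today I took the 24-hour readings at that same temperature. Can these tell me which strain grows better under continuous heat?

Use the readings you have, and compare the five densities per strain with a two-sided Welch's t-test. A first hot flask can miss a benefit when its cells have just left their normal temperature, and that situation calls for about a week of daily transfers until growth settles. Your inocula had already been dividing at 39.5 °C for ten days, and their constant dilution rates show that growth had stabilised. These flasks therefore reflect sustained performance in the heat. Report the difference in mean 24-hour density with its confidence interval.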